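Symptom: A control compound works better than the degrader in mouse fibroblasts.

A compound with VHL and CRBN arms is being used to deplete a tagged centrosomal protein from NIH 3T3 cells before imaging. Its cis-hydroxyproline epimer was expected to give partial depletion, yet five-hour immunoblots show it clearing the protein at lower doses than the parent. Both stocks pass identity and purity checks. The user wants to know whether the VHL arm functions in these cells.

Possible cause: The epimer still recruits CRBN and may accumulate to a higher level than the parent. That advantage can outweigh the loss of a productive VHL arm, so these blots leave the question open.

Main test: Give the parent itself to matched wild-type and Vhl-knockout fibroblasts across doses and times. Slower or less potent depletion without VHL shows that the arm contributes, however well the epimer performs. Confirm this in a second clone. If you have no knockout, pretreat with 20 µM VH298 and verify that it stops a VHL-only degrader.

Exposure test: Determine each compound's IC50 for displacing a CRBN tracer in intact cells and in lysate, at times on either side of five hours. Divide the intact value by the lysate value. Similar lysate values and a lower quotient for the epimer point to better intracellular availability.

Cross-check: Run both compounds in the knockout, where they should overlay. If the epimer still wins, its advantage is independent of VHL.

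Caution: Support for the exposure explanation is limited and indirect, so test it before recording it as the cause.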